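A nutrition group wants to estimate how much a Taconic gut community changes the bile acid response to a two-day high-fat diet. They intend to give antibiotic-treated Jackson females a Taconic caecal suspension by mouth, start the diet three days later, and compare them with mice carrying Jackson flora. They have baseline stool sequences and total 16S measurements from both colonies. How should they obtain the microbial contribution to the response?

Begin with what the comparison measures. Write R(C) for the dietary response of a mouse carrying community C. The desired effect is R(Taconic) − R(Jackson), but the experiment yields R(actual) − R(Jackson). The error is therefore R(actual) − R(Taconic), which extra mice cannot average away. Recipients must be donor-like before feeding starts.

That condition fixes the schedule. Caecal or faecal gavage needs around a week, whereas living with a donor needs around a day. House each depleted female with one untreated, age-matched Taconic female and begin feeding on day three. Arrange companions alike in all groups, since they share the food. Otherwise, gavage on two consecutive days and wait at least a week.

It also fixes the check. Total 16S recovers even without donors, so it cannot identify C. Sequence recipients alongside both untreated colonies and antibiotics-only controls, requiring near-donor numbers of donor-specific variants and few native ones.

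Finally, waiting may never remove the error, because gavage can fail in one direction despite antibiotics. Pilot each direction for four weeks, without presuming that co-housing overcomes this.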